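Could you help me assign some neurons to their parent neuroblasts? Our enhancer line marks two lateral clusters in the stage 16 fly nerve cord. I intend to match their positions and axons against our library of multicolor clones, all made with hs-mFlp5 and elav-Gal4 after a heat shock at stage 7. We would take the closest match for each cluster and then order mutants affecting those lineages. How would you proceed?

Expand the library first, because the true parent may be absent and a closest match will still give you an answer. Flybow color changes seem to arise after neuroblasts leave the neuroectoderm. Stage 7 induction therefore gives poor coverage of NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4.

1. Retain your existing clones as the stage 5–8 cohort, which supplies the early lineages.
2. Collect fresh eggs for an hour at 25°C. Shock them once at stage 11, 6–7 hours after laying, initially for 28 minutes at 37°C.
3. Keep them at 14.5°C for 20 hours, rewarm at 25°C for 2 hours and image live.
4. List the lineages found in each cohort. The timing model rests on indirect evidence, and some lineages, notably NB5-5, may remain unrepresented.
5. Match by cluster position and the axons that are labeled, consulting DiI reference lineages too. Do not reject a candidate merely because its clone lacks one of your neurons. Switching often comes after the first division, leaving the earliest progeny out.

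Order mutants once the assignments also fit the dye-labeled references.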